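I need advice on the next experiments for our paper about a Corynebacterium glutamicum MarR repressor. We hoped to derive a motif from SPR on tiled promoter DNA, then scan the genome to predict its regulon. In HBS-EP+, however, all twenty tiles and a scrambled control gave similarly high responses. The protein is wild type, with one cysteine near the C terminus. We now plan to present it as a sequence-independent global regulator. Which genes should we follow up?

Hold off on choosing genes, because you have not yet shown that the protein lacks sequence preference. In a buffer with no reducing agent, its cysteine can form bridges between dimers. SPR reports bound mass, so linked dimers may produce high responses everywhere, even on scrambled DNA, while a real motif goes unseen.

First, treat the stock with reductant and redo the same panel with 1 mM freshly prepared DTT in both the instrument buffer and the protein dilutions. Leave concentration and salt alone and add no competitor, so that any change can be attributed to reduction.

Next, examine untreated, reduced and peroxide-exposed samples by mass photometry for heavy species that reduction removes. This check matters because the evidence is narrow and multimers on the chip remain an inference.

If selective binding emerges, trim and align the positive tiles, and use that site for your genome scan. Otherwise, investigate aggregation, electrostatics and chip binding.

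Even a clear DTT effect would not establish redox regulation in cells. That requires target transcript measurements under oxidant and in a cysteine-to-serine mutant checked for DNA binding.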